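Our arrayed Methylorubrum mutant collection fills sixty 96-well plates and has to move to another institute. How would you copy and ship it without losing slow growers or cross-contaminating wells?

I'd make two fresh frozen copies, ship one on dry ice, and hold the second until the first has been checked at the other end. Keep the masters out of that shipment, and rehearse the whole process, including freezing and revival, on two plates.

Work in batches of about ten. Spin thawed masters briefly before peeling the seals, since droplets on seals are a major source of cross-contamination. Transfer about 5 µl with filter tips, or use disposable pin replicators, into 400 to 500 µl of medium in deep-well plates. Use the medium and selection the collection was made on. If you have a choice, succinate supports mutants that can't grow on methanol. Refreeze the masters promptly.

Grow at 28 to 30°C under breathable seals, with humidity and a shaking speed that you've checked doesn't wet the seal. Allow three to five days and judge by the weakest wells. Read the OD of a sample from each plate, then give laggards extra time or regrow them on separate rescue plates, recording their original positions. Existing empty wells serve as contamination controls.

Add your proven cryoprotectant, or glycerol to 15 to 20% final, mix and dispense 100 to 150 µl into polypropylene plates. Apply foil rated for minus 80°C with a roller, add lids, label the plate bodies and freeze level. Bag them in tight stacks, with absorbent material and enough dry ice for five days in a vented, insulated box. Ship on a Monday, ideally in two consignments, once the transfer agreement, GMO paperwork and dry ice labelling are settled and freezer space is waiting.

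Send plate maps and the slow-grower list ahead. Ask the recipients to stamp each plate onto agar, wait at least a week before scoring anything as lost, and PCR-check a few known mutants to confirm identity and orientation. If dry ice transport is unreliable, sealed agar-filled plates can travel at ambient temperature, but need regrowing and freezing on arrival.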